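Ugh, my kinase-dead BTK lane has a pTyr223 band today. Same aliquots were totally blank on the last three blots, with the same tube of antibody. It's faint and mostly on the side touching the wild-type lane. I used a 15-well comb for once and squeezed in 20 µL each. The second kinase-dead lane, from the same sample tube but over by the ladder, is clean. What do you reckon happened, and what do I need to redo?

That sounds like spillover from the wild-type well. Many 15-well mini gels hold only about 15 µL, and a faint band on the side touching wild type is just what a little overflow produces. The clean lane from the same tube, plus three blank blots, says your kinase-dead sample and antibody are fine. A torn or leaky divider between the wells would look the same and needs the same rerun.

You don't need new protein, antibody or sequencing. If this was a routine check, note the spillover and use the clean lane as your control. If it's for a figure or quantification, rerun one gel with the same samples, since other wells may have overflowed too.

For that rerun:

- Go back to your usual comb, or load about 10 to 12 µL in the 15-well one. More concentrated sample buffer helps if you need to keep the protein amount up.
- Put a lane of 1× sample buffer between wild type and kinase-dead.
- Pull the comb straight out, rinse the wells and check that the dividers are intact.
- Load slowly with fresh gel-loading tips, wild type last, and stop at the pipette's first stop so a bubble doesn't push sample out.
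- Probe for total BTK as well, to show that the blank lane contains protein.

If the band returns across the full lane despite the spacer, try an untouched aliquot, in case wild type got into that tube during today's loading. I expect it will be blank again.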